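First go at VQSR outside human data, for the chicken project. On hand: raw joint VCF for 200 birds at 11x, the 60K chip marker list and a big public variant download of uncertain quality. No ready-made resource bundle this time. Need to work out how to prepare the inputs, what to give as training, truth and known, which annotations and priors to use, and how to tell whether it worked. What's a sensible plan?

I'd use the well-called chip sites as truth and training, mark the public set as known only, and recalibrate SNPs alone. Hard-filter the indels, since you have no truth set for them.

First put everything on your exact assembly and chromosome names. Chip positions are often from an older build, so remap the flanking sequences, keep unique hits, take REF from the genome and resolve strand. Keep markers polymorphic in your birds with matching alleles. Extract their records from your raw VCF and drop those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking these cutoffs against your distributions. A real marker can still be poorly called in your reads, which teaches the model to accept artifacts and drags down the cutoff at high sensitivity. Count the survivors and write them to an indexed, sites-only VCF. From the callset itself, remove only extreme excess heterozygosity (ExcessHet above 54.69), unless the birds are crosses or close relatives.

For VariantRecalibrator, start here:

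- Give the cleaned chip set known=false, training=true, truth=true and prior=15.
- Give the public set known=true, training=false, truth=false and prior=2, so it only affects reporting.
- Use QD, FS, SOR, MQ, MQRankSum and ReadPosRankSum, adding DP if coverage is even.
- Set --max-gaussians 4, since the training set is small, and request tranches at 100, 99.9, 99.5, 99, 95 and 90.

Run ApplyVQSR at 99.5 and 99 and compare. Novel Ti/Tv should stay near that of your best calls, roughly 2.2 to 2.5 in chicken, so cut before the tranche where it drops clearly. Set --target-titv accordingly, because the plots assume a human value. Passing and failing sites should separate in the model plots, and any duplicates or trios should agree better afterwards. Check retention per chromosome too, as GC-rich microchromosomes, Z and W can be unfairly penalised, especially with DP included.

If the model won't converge, drop MQ or MQRankSum, which often vary too little, then reduce the Gaussians. If training sites are too few, add stringently filtered SNPs shared with a second caller, as training only with prior 10.

Hold back 10 to 20% of chip sites, chosen before the quality filtering, and compare their recovery against standard GATK hard filters. Chip sites are mostly easy ones, so they flatter both methods, but if VQSR does no better overall, hard filtering is perfectly defensible.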